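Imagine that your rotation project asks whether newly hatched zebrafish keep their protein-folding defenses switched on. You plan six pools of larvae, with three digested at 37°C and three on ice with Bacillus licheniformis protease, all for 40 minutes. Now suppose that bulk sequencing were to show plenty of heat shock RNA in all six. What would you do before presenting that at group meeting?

Get sibling larvae straight into lysis reagent and homogenize them. That shows you what was there before digestion, which none of your six pools can do. Warm dissociation turns stress genes on. Ice slows transcription, but heat shock genes are still transcribed, in all likelihood prompted by the digestion.

Next, you can ask when the RNA was made. Repeat your replicated digests with and without 10 mM 4-thiouridine, shielded from light, and label intact larvae for the same 40 minutes. After iodoacetamide treatment, the label appears in sequencing as T-to-C changes. Count good-quality changes, mask variants and thinly covered sites, and compare each gene's converted fraction with that in intact larvae.

Now you have three branches. If nothing is labeled, fix the assay. If your genes are labeled more strongly in the digests, withhold the claim, try discarding labeled molecules, and see whether expression approaches the homogenate. If labeling works and your genes sit at intact levels, keep the protocol and present the expression as native.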